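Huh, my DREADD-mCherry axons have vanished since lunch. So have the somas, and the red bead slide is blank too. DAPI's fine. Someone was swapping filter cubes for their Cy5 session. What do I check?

Most likely the red cube was removed, moved to another slot or not seated properly during the swap. Blank beads put the fault in the microscope, so your sections are probably fine, and working DAPI means the shared light path is open.

Put the bead slide on, select your usual red channel and hold white paper at the sample position. You should see green or yellow excitation light. Deep red light means the Cy5 cube or its illumination is selected. No light suggests a misseated cube, a mismatch between cube and source, or a source that's off.

With the shutter closed, open the turret and read the label on the cube itself, since the software only knows the slot number. You want mCherry or Texas Red, though TRITC will do. Click it fully home in its original position. If it's missing, look in the Cy5 cube's storage box.

If the cube is right but there's no light, check that the green or yellow LED is on and its intensity isn't zero. Reload your saved configuration, and restart the software and controller if a motorized turret has lost its position.

If the excitation color is right, try the eyepieces. Visible beads point to camera settings or a separate emission wheel left on Cy5. If they're invisible there too, ask whether individual filters were changed inside the cube.

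Once the beads look normal at your usual exposure, go back to the somas and then the axons. Failing that, get the Cy5 user or facility manager to retrace the swap, and keep your slides dark at 4 °C meanwhile.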